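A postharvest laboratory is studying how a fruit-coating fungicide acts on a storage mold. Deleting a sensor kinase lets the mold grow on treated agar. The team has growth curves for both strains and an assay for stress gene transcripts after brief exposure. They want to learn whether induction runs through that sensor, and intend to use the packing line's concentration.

As a rough model, write induction as S(c) + B(c), the sensor's contribution plus any bypass at concentration c. Deletion leaves B(c). Resistance does not establish that B is zero, and excess fungicide may make it substantial. Hence the mutant reveals the sensor's role best where S is clear and B is small.

To find that window, take the concentration inhibiting wild-type growth by 90% and test both strains at 0, 1, 10 and 100 times it. Assess dependence at the lowest clearly inducing doses. Any bypass threshold must be measured for this mold.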